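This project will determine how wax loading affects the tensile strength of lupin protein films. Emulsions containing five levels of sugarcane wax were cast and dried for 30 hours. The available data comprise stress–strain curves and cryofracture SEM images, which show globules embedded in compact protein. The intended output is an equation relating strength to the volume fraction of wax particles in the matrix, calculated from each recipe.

Wax location will be verified before regression. Fracture images emphasize topography and can conceal wax layers at either face, in which case the recipes would overstate the internal particle fraction.

Each formulation will be recast identically using wax dyed with Sudan III. We will examine cross-sections by light microscopy against a lipid-free control and survey both surfaces by SEM, expressly including the underside. Recipe fractions will be used only where staining is even through the depth and the surfaces agree. Banded films will be classified as partly stratified and analyzed separately.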